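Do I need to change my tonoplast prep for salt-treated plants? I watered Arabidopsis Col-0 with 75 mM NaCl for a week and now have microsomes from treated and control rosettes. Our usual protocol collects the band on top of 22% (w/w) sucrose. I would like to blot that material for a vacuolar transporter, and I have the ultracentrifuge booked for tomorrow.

Go ahead with your usual protocol. A 22% step becomes a problem when tonoplast is dense enough to sink through it, as expected for shoots of the succulent halophyte Salicornia bigelovii, where it bands at an estimated 26–31% sucrose. With a plant like that, you would locate the markers on a continuous gradient before choosing your steps. You are working with Arabidopsis, though, for which the light cut is well established. Collect the band above 22% from both groups, and include your normal V-ATPase and contamination controls on the blot.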